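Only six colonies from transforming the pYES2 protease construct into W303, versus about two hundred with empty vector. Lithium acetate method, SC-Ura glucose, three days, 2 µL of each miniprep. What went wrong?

My first suspect is the protease miniprep, because equal volumes can contain very different amounts of intact plasmid. The other serious candidate is toxicity from leaky expression, since pYES2 is high copy and a little active protease can do harm even on glucose. The empty vector result shows that your cells, plates and method work, although 200 colonies is on the low side.

Run both preps on a gel, uncut and with a diagnostic digest, as absorbance readings can be inflated by RNA. If the construct is faint, degraded or the wrong size, prepare it again from a fresh E. coli colony. Sequence the whole plasmid if possible, since toxic inserts can select for rearrangements in bacteria, and damage to URA3 or the 2-micron origin would also give few transformants.

Then repeat with equal masses, around 500 ng each, including a no-DNA control and, if you have one, a catalytically inactive version. Use log-phase cells, freshly boiled carrier DNA and 50% PEG 3350 from a tightly capped stock, with a 30 to 40 minute heat shock at 42°C. Plate 10% and 90% separately. If the counts even out, it was the DNA. If only the active protease stays low, it is toxicity. Without the mutant, add a tube containing both your construct and empty vector, where a drop in colonies relative to vector alone would point to an inhibitor in the prep.

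Keep the current plates for another two days, as a late crop of tiny colonies would also suggest toxicity. In that case, move to a CEN vector such as p416GAL1 or integrate a single copy, and keep cells in 2% glucose until shortly before induction.

The six colonies may be usable, but they could be the ones that inactivated the protease. Restreak them on SC-Ura, amplify and sequence the promoter and insert, and confirm expression on galactose before relying on them.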